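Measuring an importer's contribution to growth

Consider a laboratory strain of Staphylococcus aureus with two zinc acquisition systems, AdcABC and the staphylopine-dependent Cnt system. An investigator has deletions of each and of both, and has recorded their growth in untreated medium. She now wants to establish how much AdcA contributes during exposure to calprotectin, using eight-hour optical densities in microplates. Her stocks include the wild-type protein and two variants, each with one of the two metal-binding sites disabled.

The choice of protein matters most, and this question requires wild type. The zinc-only variant appears more specific, but it creates a different metal environment. Manganese and ferrous iron remain available and probably interfere with staphylopine-mediated zinc uptake. An adcA mutant can therefore lag with the variant while keeping pace with its parent under native calprotectin.

Prepare 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added zinc and manganese. Extra manganese risks recreating the interference. Titrate protein until the parent goes from uninhibited to strongly inhibited. Using blank-subtracted readings, calculate:

R = (optical density with protein)/(optical density without)

Defect = 1 − R(mutant)/R(parent)

Report every protein and dose separately. Where AdcA seems dispensable, poorer growth of the double mutant than of either single mutant demonstrates overlap with Cnt.

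The interference is inferred, the responsible metal is unidentified, and the effect's size must be measured in each strain. To investigate, compare the two variants at equal concentration, then titrate manganese and iron separately at fixed zinc and protein, watching for a widening defect.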